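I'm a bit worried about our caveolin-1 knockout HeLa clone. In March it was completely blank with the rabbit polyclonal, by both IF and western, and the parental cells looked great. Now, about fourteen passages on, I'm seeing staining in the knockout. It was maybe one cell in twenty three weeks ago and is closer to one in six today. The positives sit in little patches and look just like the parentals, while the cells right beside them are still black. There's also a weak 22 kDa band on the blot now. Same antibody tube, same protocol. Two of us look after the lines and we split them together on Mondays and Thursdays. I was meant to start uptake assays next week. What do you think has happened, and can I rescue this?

Your knockout has most likely picked up some parental cells, probably during a shared split. Patches of fully positive cells beside black ones, a rising fraction and a returning 22 kDa band all point to a growing population that makes caveolin-1. An antibody problem would affect the cells much more evenly.

The other possibilities are that the clone always contained a few unedited cells or, less likely, that a secondary mutation restored the reading frame. To distinguish them, PCR across the guide site in today's culture, your earliest stock and the parentals. Amplicon sequencing is best, since Sanger can miss minor alleles. Wild-type sequence appearing only now favors contamination, wild-type reads in the early stock suggest an impure clone, and a new in-frame allele suggests reversion. STR profiling won't help, as both lines are HeLa.

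The quickest rescue is to thaw your earliest vial today. Stain it alongside parentals and scan a few thousand cells, because a western will miss rare positives. If it is clean, test for mycoplasma, freeze ten or so vials and give it two or three passages before the assays. That should cost you about a week.

If you have no clean stock, sort single cells or dilute to 0.5 cells per well in two or three 96-well plates. Mark wells with a single colony, then confirm by IF, western and sequencing. Most should be knockouts, and I'd keep two or three. Allow four to six weeks.

Don't collect uptake data from the mixed culture, though it is fine for working out doses and timings. From now on, have only one line in the hood at a time, give each its own medium, PBS and trypsin, and split the knockout first. Return to frozen stock every ten passages or so, and stain a spare coverslip with each assay.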